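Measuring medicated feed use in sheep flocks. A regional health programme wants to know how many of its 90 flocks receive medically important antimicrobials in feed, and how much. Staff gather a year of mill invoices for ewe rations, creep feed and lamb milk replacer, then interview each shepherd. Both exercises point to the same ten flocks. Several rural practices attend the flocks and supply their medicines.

Ten is a lower bound. Medication can reach a trough through the mill or through a premix bought from the veterinarian. Invoices cover only the first route, and interviews cannot be trusted to cover the second, perhaps because a few days of treatment at lambing are forgotten or never regarded as medicated feed. Perfect agreement is thus compatible with missing something like half the flocks. That figure rests on sparse evidence from dairy cattle, and the gap in sheep must be established as follows.

The decisive step is to collect prescriptions and sales records from every practice attending each flock. Include handwritten prescriptions and older ones that remain valid. Ask shepherds specifically about outbreaks and anything from the veterinarian that they added to feed or milk.

Next, assign each prescription to a mill delivery, a practice sale or no purchase, always searching practice sales before declaring it unfilled. Trace deliveries back as well, since some may have no prescription. Count flocks with a purchase or reported use in any source, and tabulate unfilled prescriptions separately.

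Calculate grams of drug as feed in kilograms × concentration in mg/kg ÷ 1000. Where feed quantity is absent, use animals × treatment days × daily intake, with intakes appropriate to the ewes or lambs treated. Verify that the stated duration is not simply the prescription's validity, and whether head counts mean animals present or reared annually. Ask the shepherd for missing figures. Prorate to the survey year and divide by ewe-years.

Finally, compare sources with Lin's concordance coefficient and Bland–Altman plots, treating medically important drugs separately. Heavy ionophore use can make totals look consistent while these drugs are undercounted.

Purchases do not prove administration, and prescriptions miss products sold without one. If veterinary records are unavailable, report "at least ten flocks" and state that both sources may omit direct veterinary supplies.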